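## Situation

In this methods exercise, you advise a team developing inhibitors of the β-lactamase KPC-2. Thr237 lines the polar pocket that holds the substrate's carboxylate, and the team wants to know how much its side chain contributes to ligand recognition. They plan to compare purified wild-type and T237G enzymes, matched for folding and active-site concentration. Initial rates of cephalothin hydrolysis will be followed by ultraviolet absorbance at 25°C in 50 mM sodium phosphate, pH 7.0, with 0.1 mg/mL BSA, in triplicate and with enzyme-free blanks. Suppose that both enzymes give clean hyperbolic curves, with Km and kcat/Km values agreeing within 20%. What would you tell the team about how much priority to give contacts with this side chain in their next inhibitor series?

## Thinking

The tempting reading is that removing the side chain changes nothing, so the chemists can ignore it. I want to see whether a real contribution could be hidden.

Misfolding and unequal active enzyme have been dealt with, and the blanks cover spontaneous hydrolysis. BSA could bind some cephalothin, but at about 1.5 micromolar it should take up little, and it would do so equally for both enzymes. Glycine keeps the backbone amide that serves the oxyanion hole, so retained catalysis is unsurprising. Km is not a binding constant for an enzyme that forms an acyl intermediate, but kcat/Km agrees too, so slow deacylation alone is not the explanation.

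That leaves the buffer. Phosphate is a small oxyanion, present at 50 mM, and the site under study is a pocket built to hold an anion. I also know that this pocket in class A β-lactamases readily takes up phosphate, sulfate and sulfonates. If phosphate sits there, cephalothin has to displace it, and the measured Km is the true value multiplied by one plus the phosphate concentration over its inhibition constant.

Now suppose the threonine hydroxyl helps to hold both anions. Removing it weakens substrate recognition, but also weakens the competitor. If both lose fivefold and phosphate largely occupies the pocket, the effects nearly cancel in Km and in kcat/Km. The curves would remain perfectly hyperbolic, and neither replicates nor blanks would expose it. I cannot tell whether this is happening, but it is a credible risk aimed at exactly the contact being measured.

So I would tell the team not to downgrade Thr237 on these data. They should repeat the kinetics for both enzymes at several phosphate concentrations, from a few millimolar upwards, with pH and ionic strength held constant, and extrapolate to zero phosphate. Simply switching to HEPES or MES could introduce another competing anion. If the wild type pulls ahead as phosphate falls, the contact deserves priority. If the enzymes still agree, it adds little for cephalothin and can reasonably rank lower. Until then, I would keep it in the designs.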